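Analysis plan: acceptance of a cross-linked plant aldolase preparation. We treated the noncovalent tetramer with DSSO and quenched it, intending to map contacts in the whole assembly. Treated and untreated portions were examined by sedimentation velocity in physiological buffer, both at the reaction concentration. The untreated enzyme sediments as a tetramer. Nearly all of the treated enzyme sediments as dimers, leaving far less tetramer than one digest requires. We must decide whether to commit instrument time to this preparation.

We will reject this preparation and repeat the reaction with fresh enzyme. A digest would mostly describe free dimers, and too little tetramer remains to be worth isolating.

Rejection would be premature if the dimers had appeared only on a native gel. A weakly associated complex can come apart during electrophoresis after DSSO treatment while remaining whole in the tube, so such bands need checking by size-exclusion chromatography. Our measurement involved no gel. Sedimentation was recorded in free solution at the working concentration, and the matched control stayed assembled. The dissociation can therefore be taken at face value, and a confirmatory column run would not change the decision.

For the repeat, we will try lower DSSO amounts and shorter incubations on small portions, including a control that receives only the reagent's solvent. We will assess each by the same sedimentation protocol and scale up a condition that preserves enough tetramer. After digestion, we will map the identified links onto the structural model, expecting most alpha carbon distances to fall within about 26 Å.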